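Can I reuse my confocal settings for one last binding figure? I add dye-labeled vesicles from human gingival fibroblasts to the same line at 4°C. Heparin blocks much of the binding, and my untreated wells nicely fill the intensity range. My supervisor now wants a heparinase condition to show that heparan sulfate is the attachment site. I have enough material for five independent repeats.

**Best answer:** Those settings will probably saturate. Stripping heparan sulfate from fibroblasts or their vesicles can raise attachment roughly 2- to 2.5-fold, even when heparin inhibits it. Heparin is a stickier, more sulfated molecule and may clump vesicles, so your competition result leaves open whether the native sugar is an anchor or an obstacle.

Choose new settings using a digested well, and verify a linear response between a tenth of control and five times control. For digestion, start with 1.2 milliunits/mL heparinase I plus 0.6 milliunits/mL heparinase III for one hour at 37°C. Run mock and chondroitinase ABC wells alongside. Heparan sulfate staining and binding of a known dependent ligand should both collapse, which lets you trust a brighter vesicle signal.

Use one threshold within each repeat and divide integrated intensity by nuclei. Test the five ln(treated/mock) values against zero with a t-test, and exponentiate their mean for the fold change.

Findings vary between labs, so check your line before writing the legend. If binding climbs, it should describe a barrier.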